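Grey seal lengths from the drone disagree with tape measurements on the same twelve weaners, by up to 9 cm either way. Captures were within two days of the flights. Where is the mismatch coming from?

Most likely it's posture, with error in both methods. A weaner can change length by several centimetres just by stretching or retracting its neck, and differences in both directions argue against a simple calibration fault.

Remeasure several frames per pup, blind, keeping only straight animals with nose and tail visible. If agreement improves, it was posture. If errors instead group by flight or location, check height above each pup, since a 1 m ground difference at 20 m gives 5%. A laser or nearby scale bar fixes that.

Also confirm that both methods used straight nose to tail length, excluding hind flippers. Next capture, tape each pup three times, repositioning between readings. If those vary nearly as much, average your repeats and report the uncertainty.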